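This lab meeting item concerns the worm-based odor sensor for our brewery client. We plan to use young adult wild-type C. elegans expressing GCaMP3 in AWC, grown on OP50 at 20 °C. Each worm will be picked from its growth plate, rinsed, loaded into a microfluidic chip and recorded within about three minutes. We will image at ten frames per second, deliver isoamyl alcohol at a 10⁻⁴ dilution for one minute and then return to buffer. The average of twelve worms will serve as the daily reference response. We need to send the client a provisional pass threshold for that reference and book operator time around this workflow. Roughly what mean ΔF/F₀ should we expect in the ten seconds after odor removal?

We expect AWC calcium to fall during isoamyl alcohol and rebound on removal, so a rough doubling of GCaMP3 fluorescence is the natural first guess. The dilution is appropriate, a minute should give a clear rebound, and ten frames per second will resolve it. Our ten-second mean will be lower than the peak, though.

But that guess assumes a worm settled in buffer, and ours were on food three minutes earlier. AWC also senses bacterial odors, so picking and rinsing is itself an odor removal. The neuron may still be active from that, or still adapted to the lawn. Rinsing removes bacteria without necessarily resetting either state, so we risk a smaller response that depends on loading speed.

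Would averaging twelve worms rescue us? It reduces random scatter, but cannot remove a shift they all share. Taking F₀ just before odor removal helps with an elevated starting baseline, provided the odor silences the cell, but does not undo adaptation. We could therefore have a working rig that repeatedly fails a threshold suited to rested worms. Nothing in the workflow excludes that, and it affects the booking too.

So let's budget about twenty minutes on a food-free plate before loading, staggered so that worms wait while others are recorded. With F₀ taken from the last two seconds of odor, we would expect a ten-second mean near 0.8, plausibly 0.4 to 1.5. We can be confident of the direction, but the size is a judgment, and at three minutes off food it could be considerably lower, though laboratories differ on whether recent feeding reduces the response.

Before sending a threshold or fixing the schedule, we should interleave twelve rested and twelve immediately loaded worms on each of three days. We can then set the provisional cutoff below the observed spread of daily means, and drop the wait if it makes no difference.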